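A signature is exclusive only among the things that anyone has checked. Archaeologists recognise ancient human faeces by their sterols and bile acids, but where dogs lived, a specimen with that profile can be full of dog DNA, possibly because dogs ate human food or waste. It takes unrelated evidence to show that the category may hold intruders.

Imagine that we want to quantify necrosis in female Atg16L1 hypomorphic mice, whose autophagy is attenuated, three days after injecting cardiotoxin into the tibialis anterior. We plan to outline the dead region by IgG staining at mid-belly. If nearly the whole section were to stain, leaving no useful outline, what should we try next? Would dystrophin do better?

We too would be trusting one signature among candidates it was never tested against, and anything sharing it would swell the total. IgG is our lipid profile, dead fibres are the people, and permeable living fibres are the dogs. We could write off muscle that is going to recover.

Dystrophin cannot serve as our DNA. In these mice, for reasons unknown, fibres far beyond the lesion can both take up IgG and draw dystrophin inside, yet on limited evidence they seem to live. Turn instead to morphology, using nuclear and basal lamina stains with adjacent H&E. Call a positive fibre leaky when its size and shape are normal, its nuclei peripheral and its surroundings free of infiltrate. Then sample that region around day 6. If the fibres lived, they should be full-sized and IgG-negative, with dystrophin back at the membrane.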